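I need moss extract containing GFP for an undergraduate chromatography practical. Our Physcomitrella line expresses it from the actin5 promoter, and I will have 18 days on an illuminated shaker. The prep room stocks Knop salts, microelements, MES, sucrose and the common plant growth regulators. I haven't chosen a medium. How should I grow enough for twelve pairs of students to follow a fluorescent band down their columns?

A request for "enough" invites you to choose whatever promises the most material, although the class depends on what that material contains. Conditions chosen for vigorous growth need not favour a particular protein, and if its concentration falls, even a full flask may supply very little.

The tempting bottle on your shelf is sucrose. It offers extra carbon and induces fast-growing caulonema, the filaments also induced by auxin, which improves yield. Yet for unknown reasons, 1% sucrose can leave an actin5-driven product normal after a week and undetectable by day 18. Glucose at 1% also causes heavy losses, without extra growth to repay them. Your GFP may not behave identically, but you risk passing an early check and then handing out extract with no visible band.

So leave sugar out. Make Knop medium with microelements and 1 g/L MES at pH 5.5, inoculate at about 100 mg dry weight per litre, and grow in the light. To try for more GFP, test auxin itself: give three flasks 10 µM 1-naphthaleneacetic acid early in the run and leave three untreated. Measure extract fluorescence around days 7, 12 and 18, and multiply the signal per gram by the fresh weight available. Give the class the cultures with the most total GFP, freezing tissue early if the signal starts to fall.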